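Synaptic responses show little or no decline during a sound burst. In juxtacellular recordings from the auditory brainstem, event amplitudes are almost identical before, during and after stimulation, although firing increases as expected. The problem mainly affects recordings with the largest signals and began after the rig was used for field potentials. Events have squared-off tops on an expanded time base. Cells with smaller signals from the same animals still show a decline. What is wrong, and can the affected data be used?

The signal is almost certainly clipping, because the gain was left high after the field recordings. Large events hit the amplifier or digitiser limit, which hides any decline. Flat tops at the same voltage across raw files will confirm it.

Lower the gain until the largest events fill about half the input range, and remove any DC offset. Restore the filters too, with the low-pass at 10 kHz or above, and save a separate juxtacellular configuration.

Clipped amplitudes cannot be recovered. Firing rates and approximate timing remain usable, as does EPSP slope if the rise is unclipped and wasn't overfiltered. Exclude affected cells from amplitude analysis entirely, since dropping only their clipped events biases the result, and record replacements so that large-signal cells are represented.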